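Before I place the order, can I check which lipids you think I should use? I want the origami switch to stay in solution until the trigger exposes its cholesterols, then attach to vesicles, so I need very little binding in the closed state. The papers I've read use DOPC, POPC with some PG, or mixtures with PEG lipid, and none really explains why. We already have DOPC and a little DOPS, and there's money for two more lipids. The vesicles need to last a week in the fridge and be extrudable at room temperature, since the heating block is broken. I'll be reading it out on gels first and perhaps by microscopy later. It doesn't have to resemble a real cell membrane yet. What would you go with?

I'd use DOPC as the base and buy a PEG lipid, such as DOPE-PEG2000, and a fluorescent lipid, such as rhodamine-DOPE. DOPC extrudes easily at room temperature and stays fluid in the fridge and in cold gels, which matters because gel-phase PC binds bare DNA strongly when magnesium is present.

Start with DOPC plus 0.1 mol% dye, with and without 2 mol% PEG lipid. PEG reduces sticking and vesicle aggregation, but can also obstruct cholesterols on short linkers, so go towards 5% only if necessary. The dye locates vesicles on gels and later under the microscope; choose one distinct from your origami label.

Buffer matters as much as lipid, since magnesium can bridge DNA even to DOPC. Try 50 mM HEPES at pH 7.6 with 500 mM NaCl and no magnesium for both switch and vesicles. Not all origami tolerates this, so check by AFM or EM that the switch stays intact and closed. If it doesn't, try more NaCl, then 1 to 2 mM MgCl2. At low magnesium, 10% DOPS is a good alternative for repelling DNA, but high magnesium can turn that into attraction. PG would do much the same job, so skip it.

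Extrude 21 times through 100 nm pores and store dark at 4 °C, ideally under argon. A week should be fine.

Compare closed, triggered and cholesterol-free switches on a cold gel cast and run in magnesium-free 0.5× TAE, since magnesium can restore binding in the wells as the NaCl disperses. If only the cholesterol-free version stays unbound, the closed switch is exposing its anchors and needs better shielding.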